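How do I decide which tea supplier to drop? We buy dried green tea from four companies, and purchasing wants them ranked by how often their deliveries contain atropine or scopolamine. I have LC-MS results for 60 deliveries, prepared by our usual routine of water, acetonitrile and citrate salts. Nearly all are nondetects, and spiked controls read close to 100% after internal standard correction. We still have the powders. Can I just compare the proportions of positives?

First establish whether those nondetects mean clean tea. Adding water in citrate QuEChERS can markedly reduce tropane signals. At pH 5 to 5.5, both compounds are almost entirely charged, and they probably go out with the aqueous layer. Your controls can still look fine because the internal standards are lost too. Meanwhile, modest contamination drops below detection and the suppliers look alike.

I would work from the retained powders as follows.

1. Weigh 2.5 g and add labeled atropine and scopolamine.
2. Add 20 mL of acetonitrile with no water, vortex for a minute and shake for 30 minutes. This is the change that matters most.
3. Add about 1.6 g of magnesium sulfate, sodium chloride, trisodium citrate and disodium citrate, mixed 4:1:1:0.5.
4. Vortex for a minute and spin at about 3,600 × g for five minutes.
5. Treat 6 mL with 150 mg of primary secondary amine sorbent and 900 mg of magnesium sulfate, then spin again.
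6. Dry 5 mL under nitrogen at 40 °C, take it up in 250 µL of methanol, filter and inject.

The case against water rests on little data, so test it before repeating every delivery. Using equal acetonitrile volumes, run wet and dry blanks spiked before extraction (A) and afterward (B), plus an equivalent solvent standard (C). With raw areas, A/B is absolute recovery, and B/C below one indicates suppression. Keep the water only if this comparison supports it.

Also extract a naturally positive tea with acidified aqueous methanol and compare results, because acetonitrile may miss some alkaloid inside weed fragments.

Then establish your quantification limit, rerun the deliveries and count those above one common threshold that you can reliably measure. Give purchasing each supplier's proportion with a confidence interval. With so few deliveries per company, there may be no clear loser.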